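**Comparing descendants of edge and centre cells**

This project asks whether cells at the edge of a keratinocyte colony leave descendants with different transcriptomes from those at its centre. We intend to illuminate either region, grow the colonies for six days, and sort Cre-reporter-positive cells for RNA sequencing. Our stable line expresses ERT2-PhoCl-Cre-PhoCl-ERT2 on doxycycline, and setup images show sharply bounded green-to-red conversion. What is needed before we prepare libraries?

1. **Establish that light switches the reporter.** Sequencing depends on a heritable mark, and this flanked fusion can turn red without making one, perhaps because release takes two cuts. The evidence is limited, so test your line, using constitutive Cre as a positive control.
2. **Unless it switches well, rebuild as Cre-PhoCl-ERT2-ERT2.** Keep Cre full-length and its N-terminus unblocked, and separate the anchors with about seven glycine-serine residues. Both restrain Cre until one cut frees it.
3. **Sort for expression before adding the reporter.** Otherwise, induction for sorting can mark cells prematurely.
4. **Induce for only 24 hours, starting at 2-10 nM doxycycline.** Excess fusion labels cells regardless of position, blurring the transcriptome comparison.
5. **Wash and illuminate promptly, before the protein decays.** Apply 405 nm at 0.5 mW/mm² in three 30-second doses, four hours apart.
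6. **Score untreated, light-only, drug-only and combined cultures on day six.** Early counts understate leak.
7. **Sequence under the best (combined − untreated)/(drug-only − untreated) ratio that supplies enough cells.** This limits contamination from unilluminated regions.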